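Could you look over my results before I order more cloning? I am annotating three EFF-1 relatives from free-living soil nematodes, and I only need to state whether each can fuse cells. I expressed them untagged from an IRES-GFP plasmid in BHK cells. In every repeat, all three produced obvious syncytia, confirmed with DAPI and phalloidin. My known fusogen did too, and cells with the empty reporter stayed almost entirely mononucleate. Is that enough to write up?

What matters here is that all three of your candidates fused cells. IRES-GFP vectors cause trouble when a candidate appears inactive, because the cassette can mask weak fusion even though the cells fluoresce. Such a candidate needs another test with its untagged ORF expressed by itself. You have no negative to explain, and your empty reporter shows that the vector does not account for the syncytia. You can write this up with the plasmids you have.

1. Show the nuclear and actin channels for each candidate beside both controls, all from the same time point.
2. Count syncytia in your existing images, using one definition throughout, and give the background count and the number of independent transfections.
3. Describe the vector, the cell line and the scoring time in your methods.
4. State that each protein induces cell-cell fusion in BHK cells.

Keep the conclusion to that yes-or-no statement, since relative strength is a separate question that these constructs could distort. Your annotation needs no further cloning.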